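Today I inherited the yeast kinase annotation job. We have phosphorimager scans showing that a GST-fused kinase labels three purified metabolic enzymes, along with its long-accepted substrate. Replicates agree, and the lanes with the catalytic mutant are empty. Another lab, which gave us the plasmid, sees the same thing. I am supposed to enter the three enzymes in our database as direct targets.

What has actually been tested? Every observation, including the other lab's, comes from one fusion. Such a preparation can phosphorylate proteins that the untagged kinase leaves alone and still look ordinary on its accepted substrate. The empty mutant lanes do not help me here, as either kind of activity needs a working active site. I don't know how common this is, and the evidence is thin, but I can check our case.

I need cleaved and mock-treated aliquots of a single batch, with free GST and protease removed and a gel showing intact kinase. I also want a His-tagged form. Each gets all four substrates at matching molar concentrations, with one reaction time and exposure, after a titration to find the linear range.

For each metabolic enzyme, I will divide its net signal by the accepted substrate's net signal. Targets whose ratios persist across forms go in as direct in vitro. Any that drop out while the reference holds get marked as dependent on the tagged preparation. If everything fades, I suspect my handling. For now, the entries will read "phosphorylated by GST-fusion preparation; tag independence untested."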